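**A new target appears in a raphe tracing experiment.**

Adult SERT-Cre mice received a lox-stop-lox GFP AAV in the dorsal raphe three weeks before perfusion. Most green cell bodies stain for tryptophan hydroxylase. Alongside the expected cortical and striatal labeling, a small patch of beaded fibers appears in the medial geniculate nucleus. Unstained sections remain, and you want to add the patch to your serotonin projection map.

**Possible cause.** Cre-dependent vectors, including FLEX, can express in non-serotonergic neurons despite a convincing injection site. Allow for up to about a tenth of ascending labeled axons being strays, which could form a patch if they converge. How often that happens is unknown, so test the fibers themselves.

**Remedy.** Co-stain this field and every other target for GFP, serotonin transporter (SERT) and serotonin. Acquire confocal stacks with a 63×/1.4 objective and a one Airy unit pinhole. Count a GFP axon as confirmed only if either marker runs along it through consecutive planes, because single overlaps may be crossings. Divide confirmed length by total GFP length for each region and mouse, and map only confirmed fields.

**If the patch shows only GFP.** Look for stained, GFP-negative serotonin axons nearby at the same depth. If none are visible, optimize the staining. Otherwise, list the patch as unconfirmed, since genuine axons sometimes stain weakly. Inspect the same nucleus in injected Cre-negative mice too, although they can only show that leak occurs.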